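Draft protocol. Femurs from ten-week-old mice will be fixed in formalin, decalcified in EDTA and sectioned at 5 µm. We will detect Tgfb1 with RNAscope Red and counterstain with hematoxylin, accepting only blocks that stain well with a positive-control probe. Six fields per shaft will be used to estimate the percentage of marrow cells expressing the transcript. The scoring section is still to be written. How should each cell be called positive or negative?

Comments. RNA damage during decalcification is the usual fear, but your positive-control requirement already screens for it.

I am more concerned that you will be looking for tiny marks among dark, closely packed objects. Against such a background, a strong signal survives while a weak one disappears, so a count of what is visible partly measures how easy each object is to inspect.

Here the dark objects are hematoxylin-stained nuclei, and most marrow cells have very little cytoplasm in which a dot could stand clear of them. In brightfield, megakaryocytes will be obvious and many small positive cells will look blank. Your percentage would be too low, and Tgfb1 would seem largely confined to one cell type.

The red precipitate fluoresces, so the same slides can reveal those dots without restaining. Call no cell negative from brightfield alone. I suggest these steps, with the cutoff treated as a sensible but unvalidated starting point:

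1. Photograph each field in brightfield, then through a TRITC/Cy3 filter.
2. Image a matched dapB negative-probe section at identical settings, and choose thresholds that fewer than 1% of its cells pass.
3. Overlay the images, outlining cells in brightfield and counting dots in fluorescence. Exclude signal that is diffuse or also appears in the green channel.
4. Record "not detected" only for cells below threshold in fluorescence.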